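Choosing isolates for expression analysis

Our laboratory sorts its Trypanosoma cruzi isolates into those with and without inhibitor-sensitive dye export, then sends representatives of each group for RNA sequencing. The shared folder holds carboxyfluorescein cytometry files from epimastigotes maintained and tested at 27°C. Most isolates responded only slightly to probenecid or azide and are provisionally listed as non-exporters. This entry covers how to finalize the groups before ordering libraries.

1. **Retest every isolate at 37°C, with a matching arm at 27°C.** Growth temperature can mask inhibition, probably because controls shed dye slowly. Warming may put several times more treated cells in the retention gate. Groups based on the existing files could therefore have exporters on both sides, undermining the sequencing comparison.

2. **Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 in RPMI.** Underdosing also creates false negatives, while 900 µM indomethacin or 300 µM MK-571 can be toxic over a day. Always include MK-571, the most ABCC-selective option.

3. **Deplete energy in separate tubes.** Pretreat for 60 minutes with 40 mM azide or 1 mM iodoacetic acid. Keep these cells and their controls in glucose-free PBS throughout so that the medium cannot refuel them. Compare media with and without glucose as a second check.

4. **Load one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes at the assigned temperature.** Include inhibitor or vehicle, and ice an aliquot afterward so that unequal uptake can be recognized.

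5. **Centrifuge at 1,000 × g for 10 minutes and allow 30 minutes of efflux.** Use prewarmed, dye-free medium with the same inhibitor to maintain both temperature and blockade. Then spin and hold on ice in cold PBS to limit further export.

6. **Score against controls from the same temperature, because baselines differ.** Gate at the control's 95th percentile and subtract its positive percentage. Record median ratios for inhibition (treated/control) and efflux (after loading/after efflux).

7. **Check viability for all treatments at 37°C.** Damage can distort retention.

8. **Assign groups after reviewing both arms.** Evidence across strains is thin, so list an isolate as a non-exporter only if both are negative. Label positives "ABCC-like", since the assay cannot identify a gene.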